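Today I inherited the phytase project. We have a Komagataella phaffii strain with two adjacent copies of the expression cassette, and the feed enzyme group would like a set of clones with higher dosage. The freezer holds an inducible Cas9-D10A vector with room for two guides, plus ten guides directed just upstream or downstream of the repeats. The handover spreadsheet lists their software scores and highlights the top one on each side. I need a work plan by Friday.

I shouldn't simply clone the highlighted two. Those scores predict expansion poorly, and even if both guides are strong, together they could be less than additive or add nothing. Simultaneous breaks at both ends might block productive repair, though that is unproven. What I want is one strong nick facing a gentler one.

1. I'll rank the guides by the expansion each produces alone. A plasmid reporter in which nick-induced recombination restores fluorescence would also do for a shortlist.
2. I'll check that the repeated unit contains a replication origin, which helps expansion, and finish any construct changes now.
3. I'll pair a strong guide with an opposite-flank guide having about a third to half of its solo rate. I'll also try a weak partner, because a guide that looks dead alone can still multiply the strong one's effect.
4. I'll run every chosen guide alone in the finished strain, beside the pairs and a no-guide control. These are the strengths that count, since a guide can behave differently at another position.
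5. I'll induce at least three cultures of each for about three days and measure mean copies by qPCR. Generations are log2(final density / initial density), summed over passages. The rate is (final copies − initial copies) / generations.
6. I'll divide each pair's rate by the sum of its solo rates to get synergy, and test the interaction by two-way ANOVA with correction for multiple comparisons. Absolute gain picks the winner, since tiny denominators flatter ratios. If expansion stalls, I'll weaken one side.
7. I'll confirm tandem structure with long reads and select clones by phytase activity, which may peak at intermediate dosage.

The evidence comes from a few pairs in baker's yeast and fixes no ideal ratio. Adding my two strongest guides as a comparison will show whether it holds here.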